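Dear student,

Would you expect more sampling to rescue something that your method has already lost? Consider cloning an evenly mixed pool of synthetic DNA into bacteria. Some designs can emerge rare or missing, for reasons nobody has settled, and picking extra colonies recovers few of them.

Or consider counting gene copies by PCR. A variant beneath a primer can stop one copy from amplifying, so every replicate gives the same tidy number, one too low. In each case, some sequences fail to get through, and further sampling revisits the survivors. Now to your plan.

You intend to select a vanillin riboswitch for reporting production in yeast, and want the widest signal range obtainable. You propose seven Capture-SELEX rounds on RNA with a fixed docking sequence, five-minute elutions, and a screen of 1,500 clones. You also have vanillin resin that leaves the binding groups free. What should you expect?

If the selection works, you will probably see the same few sequences recurring, and they may be only moderate switches. Your RNA must pair with the capture oligonucleotide just as a gene copy must pair with its primer, and your big screen resembles the extra colony picking. Aptamers whose folds occupy the docking sequence are washed off, however well they regulate. You could mistake a recurring winner for the best available.

The lost aptamers can include the strongest regulator, although we don't know how often. So give half the library about ten rounds of column selection, and clone rounds six, eight and ten. Most of those clones will probably do nothing, since columns don't reward switching. Once capture hits start repeating, put your remaining effort into the late column pools anyway, and retransform every outlier.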